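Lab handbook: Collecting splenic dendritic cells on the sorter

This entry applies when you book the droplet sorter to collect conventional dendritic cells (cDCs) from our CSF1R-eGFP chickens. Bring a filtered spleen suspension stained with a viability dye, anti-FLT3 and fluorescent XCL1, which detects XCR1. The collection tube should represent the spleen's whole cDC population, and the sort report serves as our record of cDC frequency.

1. Draw the sort gate around FLT3-high XCR1-positive cells on a plot of all live singlets. Starting from green cells would send roughly a fifth of cDCs to waste, because they show little or no eGFP despite normal surface CSF1R.
2. Remove any eGFP threshold or parent gate, since either silently discards those same cells.
3. Display eGFP last, only to describe what you collected. Expect a dim or negative minority.
4. Record that share for each bird, because the rough figure rests on limited evidence and cannot serve as a correction.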